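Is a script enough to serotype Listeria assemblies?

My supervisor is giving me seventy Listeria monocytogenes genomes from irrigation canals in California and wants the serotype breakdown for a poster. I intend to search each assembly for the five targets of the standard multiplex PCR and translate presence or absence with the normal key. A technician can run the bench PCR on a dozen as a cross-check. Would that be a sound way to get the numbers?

Add one analysis: run core-genome multilocus sequence typing with reference genomes of known serotype, and assign serotypes from the clustering. Ignore any PCR-serogroup call the software prints.

It matters for genomes with only prs and LMOf2365_2059. Your script will call these 1/2b, but serotype 4b strains of ST782 look identical at the five targets, as do some 1/2a strains in ST1055, ST1492, ST1494 and ST1082. Their markers no longer match their antigens, and US surface water is one place such strains occur. Your technician's gels would agree with the script and be equally wrong, since both detect the same genes.

Keep the marker profile in its own column. Isolates that fall in an established 1/2b clone, such as ST5, keep their call. Don't apply a blanket correction, because the proportion of false 1/2b calls isn't established.

If a placement is unclear, spend the bench time on serology with both O and H antisera. Put anything unresolved on the poster as "1/2b PCR profile, serotype unconfirmed."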